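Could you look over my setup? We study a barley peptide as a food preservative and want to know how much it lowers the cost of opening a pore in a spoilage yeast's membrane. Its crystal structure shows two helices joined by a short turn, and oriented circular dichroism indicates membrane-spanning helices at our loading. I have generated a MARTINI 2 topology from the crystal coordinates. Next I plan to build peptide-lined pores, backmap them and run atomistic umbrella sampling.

Regenerate the topology first, assigning every residue as helical. Your dichroism describes the membrane-bound state you need. Copying the crystal turn removes helical dihedral restraints, so peptides can enter the pore folded into a U. These support the pore poorly and can take microseconds to straighten. They therefore outlast your atomistic windows and can add tens of kJ/mol to a profile that looks converged. The helical version can still bend after backmapping.

Adsorb the peptides on one leaflet, pull the nucleation coordinate (the smoothed fraction of transmembrane cylinder slices containing water or phosphates) to 0.7, and hold for 5 µs. Once peptides line the defect, advance to 1 in steps of 0.1, holding each for 500 ns. Equilibrate each extracted window for 500 ns, and count spanning and U-shaped peptides before and after backmapping. Run three independent preparations and a bare membrane.

Support for this default is narrow and results from other labs are mixed, so it may not suit your peptide. If affordable, run your existing topology too, compare both with the dichroism, and report them separately.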